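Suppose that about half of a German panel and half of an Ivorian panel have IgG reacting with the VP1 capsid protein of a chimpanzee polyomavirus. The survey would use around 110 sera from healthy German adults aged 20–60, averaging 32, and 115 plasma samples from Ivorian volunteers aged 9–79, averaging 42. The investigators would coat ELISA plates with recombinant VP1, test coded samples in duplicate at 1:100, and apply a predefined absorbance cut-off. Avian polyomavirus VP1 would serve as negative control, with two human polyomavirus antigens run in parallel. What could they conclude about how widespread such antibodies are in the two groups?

I picture an IgG molecule leaving a donor's arm. It sits through clotting or meets anticoagulant, waits through transport and freezing, and is then diluted a hundredfold before meeting VP1. IgG tolerates all this well, and the dilution makes the serum versus plasma difference minor. It should arrive able to bind as before. It could stick to plastic or a contaminant, but stickiness sufficient to make half the samples positive should also show on the avian VP1 wells.

Its donor has had years to make it, so I wonder about the Ivorian panel being ten years older on average. Polyomavirus antibodies are generally acquired largely in childhood and youth, and both panels are mostly adult. Even a rise of roughly five percentage points per decade would shift the comparison by only about five points, within its sampling error. There is also no apparent difference here for age to explain, and it is unlikely to be hiding a large one. Comparing only those aged 20–60 would check that easily.

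I would conclude that IgG reacting with this VP1 is common in both groups, at about 50% each, with 95% intervals of roughly 41–59%. The difference is near zero, give or take about 13 points, so the prevalences are broadly similar, though not proven equal or nationally representative. That conclusion concerns reactive antibodies. It does not identify the virus that induced them, which could be a related human polyomavirus.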